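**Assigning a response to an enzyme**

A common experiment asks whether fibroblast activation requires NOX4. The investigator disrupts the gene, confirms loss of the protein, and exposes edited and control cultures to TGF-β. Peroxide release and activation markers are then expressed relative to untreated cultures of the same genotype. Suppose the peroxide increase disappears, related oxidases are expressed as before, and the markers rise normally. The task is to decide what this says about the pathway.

Losing an increase is different from losing production. The knockout may release extra peroxide continuously, and normalising within genotypes conceals this. The essential comparison is therefore between the four absolute rates, each calculated as H₂O₂ / (mg protein × hours). Uniformly low knockout rates show depletion, while uniformly high ones suggest a second source.

Expression of related enzymes cannot exclude that source. NOX1–4 share p22phox, and NOX1 can support elevated basal output at a constant expression level while this subunit accumulates. Whether the accumulation causes the activity is unsettled. Measure p22phox, NOXO1, NOXA1, RAC1 and the NOX2 partners alongside all isoforms, confirming changes by immunoblot.

Next, remove the candidate from the knockout with siRNA, since permanent loss of both genes can be hard to achieve. Peroxide and marker induction should fall together. Redundancy is supported when only combined knockdown blocks activation in unedited cells and a second line.

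Published experience varies, and in many fibroblasts NOX4 loss alone impairs activation. Run these checks in each new system before calling a response oxidase independent.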